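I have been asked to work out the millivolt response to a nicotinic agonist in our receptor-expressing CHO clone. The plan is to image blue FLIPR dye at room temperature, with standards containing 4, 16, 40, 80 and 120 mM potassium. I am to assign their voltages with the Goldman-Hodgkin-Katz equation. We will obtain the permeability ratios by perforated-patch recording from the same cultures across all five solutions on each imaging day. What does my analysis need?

The scale will only be as good as the voltages I give the standards, so I should think about those first. If their span is too narrow, the dye will appear too sensitive and the agonist response will shrink. With permeabilities imported from other cells, Goldman-Hodgkin-Katz does that in some HEK cultures, by a third to a half. An overly wide span errs the other way.

My ratios will be fitted to recordings from the cultures I am imaging, over the full set of solutions. The span therefore rests on measurement, and the worry about imported values does not apply. I would gain nothing by switching to Nernst, particularly as CHO cells can fall far short of the depolarisation it predicts.

That leaves a straightforward job.

1. I will fit the permeability ratios to the recorded potentials, using the ionic compositions of our solutions, and calculate a voltage for each standard.
2. I will subtract the voltage at 4 mM from the others, giving each step's ΔV.
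3. I will make sure the standards exchange sodium for potassium and all contain equal dye and quencher, so that changing solution does not itself alter the brightness.
4. I will take baseline fluorescence as F0 and the plateau about half a minute into each step as F, removing background from both.
5. I will regress ln(F/F0) on ΔV to obtain a sensitivity, s, per millivolt.
6. I will convert each agonist response as ln(F/F0)/s, using the baseline just before application.

Each day's images should be paired with that day's recordings, since preparations differ. The methods paragraph should also say how we obtained the ratios, so that a reader can see what supports the scale. I will keep the Goldman-Hodgkin-Katz calibration and set up the spreadsheet that way.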